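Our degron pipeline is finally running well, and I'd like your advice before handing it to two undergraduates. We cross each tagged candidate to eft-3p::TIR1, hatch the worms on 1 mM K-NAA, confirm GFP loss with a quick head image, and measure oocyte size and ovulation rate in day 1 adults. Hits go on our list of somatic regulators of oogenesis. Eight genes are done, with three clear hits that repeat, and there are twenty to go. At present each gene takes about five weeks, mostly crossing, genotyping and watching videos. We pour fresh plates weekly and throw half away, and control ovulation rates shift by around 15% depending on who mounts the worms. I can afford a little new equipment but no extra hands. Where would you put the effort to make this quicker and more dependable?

I'd first check that your hits are somatic. Prolonged auxin with eft-3p::TIR1 can also deplete germline protein, which a head image can't show. This isn't seen everywhere, so measure germline GFP for each hit against tagged worms without TIR1, subtracting untagged background. Cross hits to sun-1p::TIR1 (germline) and lim-7p::TIR1 (sheath) too. List a gene as somatic only when the phenotype appears with germline protein preserved.

Depleting from hatching can also alter oocytes through poor growth, feeding or gonad development, and that would repeat just as reliably. Retest the three with auxin from late L4, alongside untreated siblings and TIR1-only worms on auxin. Record body size and pumping, and check that GFP disappears from the sheath and spermatheca. Hits that persist are stronger candidates, while the rest may be developmental or need longer depletion.

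Then I'd streamline the remaining twenty, adding a gonad image for each:

- Replace most videos with counts on plates, which avoids mounting. Ovulations per gonad arm per hour equal eggs laid plus the change in eggs in the uterus, divided by twice the hours elapsed. Use about 15 single worms over four hours, and validate against one known hit.
- Cross four or five genes in parallel, following TIR1 by its fluorescent marker, if present. Make any new tags directly in the TIR1 strain.
- Pour monthly and store the plates dark at 4°C, seeding only what you need.
- Have each student score coded samples with their own same-day controls, so operator differences largely cancel.

Spend the money on a dissecting scope camera, and have both students reproduce one hit and one negative before starting new genes.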